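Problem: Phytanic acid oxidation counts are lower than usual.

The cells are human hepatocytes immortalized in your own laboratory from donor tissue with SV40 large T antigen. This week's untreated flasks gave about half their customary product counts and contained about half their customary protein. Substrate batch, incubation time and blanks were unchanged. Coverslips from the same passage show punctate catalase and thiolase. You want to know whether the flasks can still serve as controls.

Likely cause: The flasks contained fewer cells.

Low α-oxidation in immortalized hepatocytes can have a deeper cause when the cells are the established IHH line. That line lacks PEX7, so PTS2 proteins, including thiolase and phytanoyl-CoA hydroxylase, remain in the cytosol while catalase looks normal. Your line was derived independently, and sharing an immortalizing antigen does not imply sharing that defect. Its punctate thiolase also shows that PTS2 import works. There is no reason to order PEX7 tests or replace the cells.

Action: Normalize in the usual way. Subtract the blank, convert the remaining counts to pmol using the substrate's specific activity, and divide by hours of incubation and mg of protein. Half the product from half the protein gives the same rate. If the counts are comfortably above background, the protein is within the assay's linear range and the rate falls within your usual limits, keep the flasks as controls. Check cell counting and seeding before the next run.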